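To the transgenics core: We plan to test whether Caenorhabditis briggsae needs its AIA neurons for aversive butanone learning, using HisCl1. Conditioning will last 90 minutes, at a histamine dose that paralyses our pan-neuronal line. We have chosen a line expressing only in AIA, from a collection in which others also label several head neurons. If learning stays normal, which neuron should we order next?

Poor drug uptake is unlikely, since your dose paralyses the pan-neuronal animals. Our concern is that you will disable one component and score only the end result. Any alternative route can maintain that result and make the component seem idle. Deleting a bacterial defence against foreign DNA, for instance, can awaken a second defence, so DNA is still excluded.

Here, other neurons might sustain learning, and you would drop AIA wrongly. That is only a suspicion in your species, but in C. elegans, AIA-directed HisCl1 lines can learn normally, probably through compensation, while a broader gcy-28d line barely learns.

Before changing neurons, test your broader lines. If one fails to learn only on histamine, and histamine alone spares attraction, we can express sense and antisense HisCl1 RNA in its AIA. Restored learning would implicate a circuit that includes AIA. Please also order a matching GFP knockdown, to check that the RNA acts only where intended.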